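**Background**

A dark sample of vesicles, loaded with fluorescent cargo and then spun clean, seems to say that the carrier is useless. Yet with small preparations, that one spin can remove nearly all the signal, probably because the vesicles are poorly recovered. Using the whole mixture, alongside a cargo-only control, avoids the loss.

Any step meant to tidy a sample can also remove what you came to measure.

**Exercise**

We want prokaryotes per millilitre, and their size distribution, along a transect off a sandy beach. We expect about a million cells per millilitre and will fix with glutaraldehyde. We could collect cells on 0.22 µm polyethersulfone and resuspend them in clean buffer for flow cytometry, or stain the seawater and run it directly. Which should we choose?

**Solution**

The first route inserts a recovery step before the measurement, and such steps lower totals while favouring whatever they hold best. The membrane corresponds to the spin, and its outflow to the discarded supernatant. Abundance would read low. The match is partial, because the filter is known to select by size and shape, so multiplying up the count would not repair the size distribution. Incomplete resuspension could cost still more cells.

Roughly one coastal prokaryote in ten goes straight through a 0.22 µm filter. The working range for polyethersulfone is 9-15%, and other materials differ. Here that means about 120,000 cells in each millilitre of waste, averaging only some 0.02 µm³ and taxonomically unlike those retained.

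Choose direct counting, for which the water is already concentrated enough. Set the threshold to include cells with little nucleic acid. Assess background with stained, cell-free buffer, and never subtract filtered seawater as a blank, since that would remove real cells from the result.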